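On a blot of cells treated with S-nitrosocysteine, the band for the enzyme PTEN can fade with no oxidized band appearing in its place. The protein is still there, but a common antibody detects the oxidized form poorly, probably because the site it binds is concealed.

In Staphylococcus aureus CC398, three DNA variants are used to recognise livestock strains. They identify just one lineage, so a different animal-adapted lineage in China is recorded as human. In both cases, something real is omitted for lacking the feature that the test requires.

**Exercise**

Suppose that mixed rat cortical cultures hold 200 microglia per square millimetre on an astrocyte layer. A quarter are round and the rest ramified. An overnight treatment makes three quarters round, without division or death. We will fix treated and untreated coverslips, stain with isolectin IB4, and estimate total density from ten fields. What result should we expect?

**Solution**

One reagent must report a total over two forms, so any form it misses is silently subtracted. Ramified cells stand where oxidized PTEN and the Chinese lineage stood. If all were missed, we would count 50 and 150 cells per square millimetre, and infer a threefold expansion that never occurred. That is the extreme case, and the actual missed fraction isn't known.

That IB4 favours round, activated microglia is a particular fact about these cultures, in which ramified cells can sink into the background. Iba1 and CD11b label both shapes. Apply anti-Iba1 overnight at 4°C, starting at 1:800, and count nuclei within positive cell bodies, which should give about 200 in each condition. Use IB4 only for the round fraction, which should rise from 25% to 75%.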